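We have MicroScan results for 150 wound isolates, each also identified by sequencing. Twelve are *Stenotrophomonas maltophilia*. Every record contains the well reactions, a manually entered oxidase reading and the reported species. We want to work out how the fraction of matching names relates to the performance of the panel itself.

The reported species depends on wells plus oxidase. For *S. maltophilia*, oxidase can depend on the product, so correct wells can yield wrong names. If a fraction r is misidentified this way, accuracy falls by (12/150) × r.

Clear-cut controls cannot reveal r. Therefore, test two manufacturers' products on controls and several independent *S. maltophilia*, preferring one that reads the species negative while detecting positive controls. Recheck suspect positives with the different product, keep those confirmed, and recalculate with unchanged wells. Evidence is limited, so estimate r from your own recovered identifications.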